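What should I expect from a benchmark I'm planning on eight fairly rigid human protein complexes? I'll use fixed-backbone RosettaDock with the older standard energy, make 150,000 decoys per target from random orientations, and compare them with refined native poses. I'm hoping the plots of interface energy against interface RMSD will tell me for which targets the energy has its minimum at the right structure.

Expect plots that may flatter the energy. Your natives begin in their own funnels, but random starts, even in such numbers, can leave deeper wrong funnels almost unsampled. A target can therefore show a convincing native minimum although the score prefers another pose.

For every apparent success, run the whole ReplicaDock protocol and refine its poses identically to the native. At similar cost, you should see lower decoy energies, and it often exposes the missing funnels. Refining the top 36,000 of 54,000 ZDOCK poses also beats random starts, for roughly 1% of the search cost before refinement, though it generally gives higher energies and slightly fewer funnels than ReplicaDock.

Where your original decoys already clearly win, skip the extra search. For any deeper funnel, repeat the comparison with bound backbones and equal refinement effort, and fail the target if it remains clearly deeper.

Because even the stronger searches miss basins, award only provisional passes. Require the native to stay lowest with unbound backbones and independent, equally capped trajectories to populate the same regions. Classify the others as inconclusive.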